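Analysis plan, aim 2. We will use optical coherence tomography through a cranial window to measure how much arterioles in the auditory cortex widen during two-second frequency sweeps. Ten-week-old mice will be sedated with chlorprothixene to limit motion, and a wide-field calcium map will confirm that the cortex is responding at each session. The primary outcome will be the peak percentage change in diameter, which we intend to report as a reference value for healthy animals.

Calcium and diameter data can disagree under sedation. In mouse auditory cortex, chlorprothixene severely reduces sound-evoked dilation while wide-field calcium barely changes, so the map cannot validate the diameter measurements. Only example recordings document the loss, and its usual magnitude is unknown.

Because drug effects vary between laboratories, we will first scan the same arterioles in a few mice awake, under chlorprothixene and under 1% isoflurane, on separate days. For each vessel, we will report resting diameter and dilation, calculated as 100 × (peak − resting)/resting. Isoflurane is the fallback for obtaining dilation in mice that cannot be scanned awake, but its larger, later responses will not count as normal values.

Why would a sedative suppress dilation? The cause has not been determined. Blockade of alpha-1 adrenergic receptors on vascular smooth muscle is one guess, and reduced firing or arousal, or changes in blood pressure or resting diameter, could also be responsible.

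Whatever the cause, we will take our reference values from awake mice habituated to head fixation.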